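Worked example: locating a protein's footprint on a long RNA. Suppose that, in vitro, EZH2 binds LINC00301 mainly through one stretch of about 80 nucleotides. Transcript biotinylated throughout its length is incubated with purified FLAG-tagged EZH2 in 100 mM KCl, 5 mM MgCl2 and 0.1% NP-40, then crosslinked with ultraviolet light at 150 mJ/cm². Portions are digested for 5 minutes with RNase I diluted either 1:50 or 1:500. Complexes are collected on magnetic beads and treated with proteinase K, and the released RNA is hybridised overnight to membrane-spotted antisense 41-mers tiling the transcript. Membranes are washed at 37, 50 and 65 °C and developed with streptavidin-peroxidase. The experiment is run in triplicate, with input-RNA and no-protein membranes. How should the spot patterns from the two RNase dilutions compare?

Let's follow one RNA molecule. EZH2 binds its stretch, ultraviolet light fixes some contacts, and RNase I trims the exposed RNA with little base preference. We recover the protein through its FLAG tag and release whatever remains attached. Because biotin runs throughout the transcript, internal fragments stay detectable, and the less we digest, the more flanking sequence comes along.

Suppose we ended up mapping the wrong site with every control looking fine. The input membrane shows which probes hybridise, and the no-protein membrane shows what sticks to beads, but neither reveals RNA attached to the tag or to protein indiscriminately. To fool us, that binding would have to rival the real site and concentrate on particular tiles. FLAG is a short, acidic peptide with little attraction for RNA, ultraviolet crosslinking needs direct contact, and the protein is purified. Given that EZH2 binds mainly one stretch, we should expect faint scattered background at most. An unrelated FLAG-tagged protein would document this, but is unlikely to change the map.

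We might also digest so hard that fragments become too short to hybridise. EZH2 need not shield all 80 nucleotides continuously, so the stronger digest may lose some signal, particularly after the 65 °C wash. Having two dilutions and three wash temperatures lets us recognise that, and it would dim the site without moving it.

We should therefore see nested patterns centred on the same region. The 1:500 digest should give a broader, generally brighter run of spots covering the site and its flanks. The 1:50 digest should narrow this to the core, roughly two or three adjacent spots if the 41-mers lie end to end, or more if they overlap. The spots that persist in both, judged against input and absent without protein, locate the footprint to about one tile's resolution.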